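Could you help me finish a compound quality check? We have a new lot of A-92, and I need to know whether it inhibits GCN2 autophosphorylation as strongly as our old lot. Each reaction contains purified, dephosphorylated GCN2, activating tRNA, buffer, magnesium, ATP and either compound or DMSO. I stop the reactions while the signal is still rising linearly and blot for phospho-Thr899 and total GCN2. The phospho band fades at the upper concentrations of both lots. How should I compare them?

Most people would first fit a dose curve to the Thr899 signal, and that is the right approach here.

That band can mislead when it is used to choose an A-92 dose for cells, where eIF2α phosphorylation may stop well before autophosphorylation does and extra drug can cause stress. Your tubes contain neither cells nor eIF2α, and autophosphorylation is the very activity you want to measure.

1. Run both lots side by side in independent dilution series, keeping enzyme, ATP, DMSO and reaction time constant.
2. Divide phospho-Thr899 by total GCN2, using unsaturated exposures.
3. Subtract the value for a reaction without ATP, and express each result relative to the similarly corrected DMSO control.
4. Fit each curve, extending the range within solubility limits if the lower plateau is missing.
5. Compare the IC50 difference with your usual variation between runs.

Report the values as autophosphorylation IC50s at your ATP concentration. Evidence for the mismatch in cells is mixed, so check phospho-eIF2α alongside Thr899 if you later treat cultures.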